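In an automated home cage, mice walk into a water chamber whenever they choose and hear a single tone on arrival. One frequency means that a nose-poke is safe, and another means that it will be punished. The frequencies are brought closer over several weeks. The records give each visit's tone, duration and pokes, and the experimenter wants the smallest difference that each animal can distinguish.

**Why does treating every entry as a trial mislead?**

Many fleeting entries are probably unrelated to thirst. Having no poke, they count as hits under the punished tone and false alarms under the safe one. Both rates move toward one, so sensitivity shrinks and the threshold comes out too high.

**How should the records be scored?**

Make histograms of safe-visit durations with and without pokes, ideally from before conditioning. If a narrow, nearly pokeless peak precedes the broad drinking peak, place a cutoff at its end. Discard all shorter visits for both tones, retaining longer pokeless ones. Estimate each rate as (pokeless visits + 0.5)/(visits + 1), convert both to normal quantiles, and subtract the false-alarm quantile from the hit quantile. This gives d′, which equals 1 at threshold.

**Why report the unfiltered threshold as well?**

A mouse may leave quickly because it recognised the punished tone, so filtering can erase correct decisions. Compare the share removed for each tone. False alarms should be what mainly falls, and collapsing hit rates make the filter suspect.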